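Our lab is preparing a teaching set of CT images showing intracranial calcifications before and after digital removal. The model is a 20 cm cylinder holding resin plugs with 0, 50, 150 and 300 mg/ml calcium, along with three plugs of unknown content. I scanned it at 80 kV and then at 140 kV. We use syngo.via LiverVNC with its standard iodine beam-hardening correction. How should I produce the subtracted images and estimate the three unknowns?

The ordinary workflow will serve, and you can leave the correction as it is.

That setting causes trouble for calcium in large objects. It takes the entered ratio as a head-sized iodine value and shifts it for diameter, further than calcium warrants. The shift can be upward in sequential scans, leaving calcium behind and losing about a fifth of the concentration in an abdomen. It can be downward in split-filter scans, sending values to the top or bottom of the scale. In those situations you would measure the size trend before predicting the error.

Your cylinder is 20 cm across and was scanned sequentially. It is already about the size the software takes as its reference, so there is little adjustment to go wrong.

1. Draw a region inside each plug, away from its edges, and use the same positions at both voltages.
2. For the known plugs, fit mean HU at 80 kV against mean HU at 140 kV. Enter the slope as the dual-energy ratio.
3. Set the basis materials to fat and resin, taking the resin values from your zero plug.
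4. Generate the virtual non-contrast and enhancement images.
5. Fit enhancement = a × concentration + b to the known plugs. For each unknown, calculate concentration = (enhancement − b)/a, and check that it lies within the range of your standards.
6. Compare the subtracted plugs with the zero plug. They should resemble resin, which can sit several tens of HU above water. An upward drift with concentration means the slope you entered is too steep, while a downward drift means it is too shallow.

Once the plugs agree to within several HU, export the image pairs with identical window settings and label the unknowns with their estimates.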